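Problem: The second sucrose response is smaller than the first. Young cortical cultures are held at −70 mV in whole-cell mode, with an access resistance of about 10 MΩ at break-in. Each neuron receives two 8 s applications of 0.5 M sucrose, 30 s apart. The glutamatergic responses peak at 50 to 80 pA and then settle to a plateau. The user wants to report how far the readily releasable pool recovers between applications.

The standard analysis divides the second charge by the first, and its weakness is that it assumes an equally good clamp during both responses. Hypertonic sucrose can raise access resistance. When currents reach nanoamperes, that rise takes away enough driving force to shrink the second response and understate recovery.

These responses, however, reach only 80 pA. The voltage error is current times resistance, so 80 pA through 10 MΩ costs 0.8 mV. Even if resistance doubled, the error would be just 1.6 mV out of about 70 mV, and the second peak would fall by about 1%. That cannot explain a substantial shortfall, so use the ordinary ratio without correction.

1. Zero each trace against the holding current just before the application, since a small offset adds up over several seconds.

2. Confirm that both responses decay to a plateau while sucrose is still present. An unfinished transient leaves part of the pool uncounted.

3. Subtract the steady current from each response, because it reflects continuing replenishment and release.

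4. Integrate the remaining transients over matching windows, measured from response onset.

5. Divide the second charge by the first for each neuron.

6. Apply the normal quality limits for seal and leak, and summarize the ratios with their spread and the numbers of cells and cultures.

7. Report the result as recovery of sucrose-evoked charge at 30 s. Include the peak amplitudes so that readers can see that voltage errors were negligible.

Provided that the applications empty the pool and the receptors have recovered from desensitization, the smaller second response means what it appears to mean: the pool has not finished refilling.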